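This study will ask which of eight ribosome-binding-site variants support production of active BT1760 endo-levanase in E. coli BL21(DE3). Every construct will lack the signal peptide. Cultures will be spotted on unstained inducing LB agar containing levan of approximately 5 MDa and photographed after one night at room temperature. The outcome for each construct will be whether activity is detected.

Turbid and clear zones will be entered in separate columns, and either will qualify a construct for confirmation. Cells expressing active BT1760 can cloud the surrounding agar, so requiring clearing could misclassify working constructs.

Each plate will carry an empty-vector spot. Plugs from every zone, its edge, remote agar and the control will be melted and analysed by thin-layer chromatography against levan and small-sugar standards. Whatever its halo looks like, a construct will be reported as active when its zone yields an oligosaccharide ladder that the remote and control plugs do not.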